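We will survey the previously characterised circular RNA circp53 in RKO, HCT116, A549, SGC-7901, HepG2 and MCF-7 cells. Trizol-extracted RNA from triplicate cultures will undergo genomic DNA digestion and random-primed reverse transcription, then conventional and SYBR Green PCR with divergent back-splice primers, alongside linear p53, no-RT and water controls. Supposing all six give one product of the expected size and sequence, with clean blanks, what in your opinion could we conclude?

Divergent primers face away from each other on the linear transcript, so they should give the expected product only when a downstream splice donor has been joined to an upstream acceptor. Sequencing confirms that this is the intended junction. Random priming suits an RNA without a poly(A) tail, DNA digestion and clean no-RT reactions exclude a genomic template, and clean water controls argue against amplicon carry-over. Linear p53 provides a check that the cDNA is amplifiable.

A junction alone does not prove circularity, since trans-splicing or template switching during reverse transcription can mimic one, and there is no RNase R step here. That would matter for a newly proposed circle. Here the molecule has already been characterised, and an artefact would have to reproduce its exact junction across replicate cultures of six lines. The known circle is much the simpler explanation, and a survey of its presence does not need to establish its structure again.

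The SYBR measurements can support that detection, although ranking the lines by abundance would require suitable normalisation, and presence says nothing by itself about function.

You could conclude that circp53 is expressed in all six cultures tested, RKO, HCT116, A549, SGC-7901, HepG2 and MCF-7, as shown by RT-PCR detection of its sequence-confirmed back-splice junction.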